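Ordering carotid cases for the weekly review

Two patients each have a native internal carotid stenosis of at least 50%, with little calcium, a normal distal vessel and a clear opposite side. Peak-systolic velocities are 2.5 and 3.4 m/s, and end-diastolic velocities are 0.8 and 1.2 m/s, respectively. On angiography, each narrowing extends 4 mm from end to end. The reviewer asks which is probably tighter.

1. Look at lesion length before comparing speeds. From about 7 mm upward, longer stenoses tend to produce faster jets at a given lumen area, and velocity should then be modelled against length divided by area. These lesions are both 4 mm long. They fall below that range, and there is no length difference to distort their order.

2. Confirm that both scans used proper angle correction and sampled the fastest part of the jet, because technique can create an apparent difference.

3. Rank by velocity in the ordinary way. The stenosis at 3.4 m/s is probably tighter, and its higher end-diastolic velocity supports that reading. No length adjustment is needed.

4. Report both using the laboratory's standard criteria. Treatment also depends on symptoms and other imaging, so send those findings along.

5. Keep the lengths in the record. The 7 mm boundary is approximate and evidence for the length effect varies between centres, so check both against local reference imaging as cases accumulate.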